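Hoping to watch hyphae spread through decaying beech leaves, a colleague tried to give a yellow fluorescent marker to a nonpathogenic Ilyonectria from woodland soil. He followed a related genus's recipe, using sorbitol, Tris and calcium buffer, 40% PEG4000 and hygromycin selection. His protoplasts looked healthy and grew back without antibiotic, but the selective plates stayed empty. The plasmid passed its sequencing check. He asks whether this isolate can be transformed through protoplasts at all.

Calling the isolate untransformable would blame the fungus for what may be the sorbitol's fault. Ilyonectria can yield next to nothing in sorbitol or sucrose and still transform usefully in mannitol. Healthy regrowth does not clear the buffer, since even the best regeneration sugar may fail during PEG treatment.

His first change should be to put mannitol in both solutions. The buffer takes 20 g mannitol, 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl (pH 8.0) per 100 mL, and also serves as the solvent for 40% PEG4000. This much mannitol barely dissolves, so he should warm it, look out for crystals and persist.

For protoplasts, he should give 72-hour mycelium 2–3 hours at 30 °C in 0.7 M NaCl containing driselase (20 mg/mL) and lysing enzyme (10 mg/mL), then resuspend the cells in buffer at 2 × 10⁷/mL. A 200 µL portion sits on ice with 10 µg plasmid for half an hour, receives 1 mL PEG solution slowly, and rests for another half hour. Recovery runs overnight at 20 °C in TB3, a litre of which holds 220 g mannitol and 3 g each of yeast extract and casein hydrolysate. He then embeds the cells in TB3 agar with 10 µg/mL hygromycin and moves colonies to 25 µg/mL. Six subcultures later, PCR and fluorescence beside the wild type will confirm stable lines.

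Mannitol's advantage is unexplained and has been little tested, so he should run that recipe within a triplicate grid of all three sugars at 200 g/L against 20%, 40% and 60% PEG, adding 1.10 M sucrose as a molarity match. With identical protoplasts, DNA and plates, transformant numbers decide. Adjusting only PEG in sorbitol could leave every plate empty.

Afterwards he can try sucrose plates, scoring percent regeneration as 100 × (colonies with osmoticum − colonies without) / protoplasts plated. That figure should guide only the plating medium.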